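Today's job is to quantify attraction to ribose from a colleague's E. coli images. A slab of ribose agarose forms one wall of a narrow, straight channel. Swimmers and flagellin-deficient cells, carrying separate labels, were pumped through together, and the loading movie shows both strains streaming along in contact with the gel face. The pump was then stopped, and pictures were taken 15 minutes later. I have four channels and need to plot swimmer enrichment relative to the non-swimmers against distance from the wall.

I need the reference cells to have had access to the region I am measuring. That can fail when cells are simply loaded around a set plug. The suspension probably leaves a stagnant layer beside the gel, and non-swimmers diffuse into it so slowly that the denominator stays near zero.

Here the flow swept the gel face and carried both strains right along it. Neither had any cell-free liquid to cross when the pump stopped, so I can use the non-swimmers as requested.

I will mark the gel wall as zero, count both labels in parallel 10 µm strips, and convert the counts to densities. Dividing each profile by its own distant plateau will remove any difference in how much of each strain was added. Enrichment is then the scaled swimmer density over the scaled non-swimmer density in each strip.

I will calculate one curve per channel and plot the mean with the spread across the four channels. A rise above one toward the wall can be read in the ordinary way, as accumulation of swimmers.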